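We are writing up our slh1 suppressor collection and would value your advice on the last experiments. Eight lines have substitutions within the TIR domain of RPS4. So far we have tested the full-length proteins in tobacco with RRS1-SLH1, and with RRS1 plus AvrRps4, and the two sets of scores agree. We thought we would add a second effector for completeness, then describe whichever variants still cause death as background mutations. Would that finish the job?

I would spend that effort on the isolated TIR domain. All your triggers act through the same overexpressed pair, so they can agree with one another and still overlook the same defect.

Move the eight changes into a construct encoding the first 250 residues of RPS4 followed by GFP. Deliver each one by itself, giving every leaf a wild-type fragment patch and a GFP-only patch, and look for death about three days later. Repeat on independent plants, and check fragment and full-length protein levels before the patches collapse.

Any variant that accumulates properly yet consistently kills less in either form should be reported as impaired. Reserve "possible background mutation" for those that work in both. Add a known harmless variant if you can, because the fragment's false alarm rate is unknown.

For mixed results and possible background mutations, cross the line to plants lacking RRS1 and to plants lacking both genes. The RPS4 change is causal if the former cross gives stunted offspring with active defenses and the latter gives healthy ones.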